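Have you ever asked what your cells were doing before you gave them a job? People who assay kinases have reason to. Their substrate, made in E. coli, may be phosphorylated before the reaction starts, probably by the host. Unless they run a starting sample, they attribute the whole shifted band to the enzyme they added.

People who transform Bacillus WB800 get a different surprise. Its chromosome holds unlisted scraps of vector, with which an incoming plasmid can recombine. Colonies then grow on the antibiotic without any free plasmid, and the transformation looks better than it was.

Both take a well-worn host to be blank in a respect they never examined. That brings me to your plan.

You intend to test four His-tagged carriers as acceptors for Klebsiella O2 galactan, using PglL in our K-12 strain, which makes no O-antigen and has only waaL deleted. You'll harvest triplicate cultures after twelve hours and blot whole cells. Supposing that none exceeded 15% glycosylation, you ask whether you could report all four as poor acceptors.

Our strain has its own scraps. Its O-antigen pathway is broken at wbbL, but the remaining genes are there in every one of your cultures. Whereas those other hosts flatter an experiment, ours could drag all four carriers down together, and you would discard good ones with excellent agreement between replicates. A starting sample wouldn't expose this, so you would need a second host.

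Leftover O-antigen genes can suppress glycosylation even after waaL is removed. Nobody has established how, and some systems thrive with them, but for PglL and O2 they can make the difference between about a tenth and nine tenths converted. Run your blot first. If the values are low, delete wbbH through wbbL, leave wecA alone, and retest with unchanged plasmids and induction. Measure purified sugar per litre as well, because the fraction can rise merely through lower carrier expression.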